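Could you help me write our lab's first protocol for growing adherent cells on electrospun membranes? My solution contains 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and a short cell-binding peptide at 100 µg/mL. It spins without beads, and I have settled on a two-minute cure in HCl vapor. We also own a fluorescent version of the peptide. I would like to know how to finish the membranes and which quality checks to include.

Build the protocol around the first soak, which has to be strong base. Acid vapor sets the fibers but leaves the peptide free to diffuse away, so starting with an ordinary wash sacrifices essentially all its benefit.

1. Cure soon after spinning and store dry under vacuum.
2. Without rinsing, submerge in 1 M NaOH for 12 hours at room temperature. Protect your skin and eyes.
3. Exchange culture medium until its pH remains that of unused medium.
4. Mount in eight-well plates and apply UV for 12 hours.
5. Condition in medium for 6 hours at 37 °C, then add 30,000 to 100,000 cells in 500 µL per well.

For quality control, spin a fluorescent batch and soak pieces in either water or NaOH for 24 hours, reading both liquid and membrane. Transfer the base-treated pieces to water for another day, when little should emerge. Use pH-matched standards and a dye-only alkali control. Describe the outcome as retention, because the mechanism is unknown and covalent bonding has not been demonstrated.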